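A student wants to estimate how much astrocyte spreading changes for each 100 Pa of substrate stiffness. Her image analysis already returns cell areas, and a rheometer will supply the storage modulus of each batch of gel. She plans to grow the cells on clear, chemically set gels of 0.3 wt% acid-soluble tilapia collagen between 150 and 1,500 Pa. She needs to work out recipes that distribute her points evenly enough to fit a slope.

Without neutralizing buffer, fibrils are suppressed, so her modulus readings reflect chemical crosslinks. Their formation depends on both EDC and NHS, so fix NHS:EDC at 0.1; the conventional 0.5 spoils linearity. A network needs enough links, and 10 mM EDC supplies too few. Stiffness grows from 22 to 100 mM, spanning her range, then saturates without dropping. Because the slope eases and lots differ, she should measure 22, 50 and 100 mM gels. For target modulus G between neighboring measurements (c₁, G₁) and (c₂, G₂), it follows that EDC = c₁ + (G − G₁)(c₂ − c₁)/(G₂ − G₁).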